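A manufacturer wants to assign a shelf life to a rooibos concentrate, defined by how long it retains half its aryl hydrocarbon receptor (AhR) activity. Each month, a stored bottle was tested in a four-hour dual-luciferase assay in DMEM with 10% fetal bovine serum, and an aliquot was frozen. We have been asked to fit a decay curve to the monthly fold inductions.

Approximate the reading in month t as concentrate activity A(t) plus background b(t). Fold induction F then satisfies F − 1 = A/b, so

apparent retention = [A(t)/A(0)] × [b(0)/b(t)].

A doubled background therefore mimics a half-life. That can easily happen: DMEM kept away from light can still produce two or three hundred times the signal of phosphate-buffered saline (PBS), and bovine serum cancels a different share each run.

To make the second factor 1, assay the frozen aliquots together. To keep A visible, replace the medium. Rinse cells seeded yesterday and give them warm calcium- and magnesium-free PBS containing 10% sample, diluted further if toxic or saturating. Use triplicates, matched vehicle and a known agonist, each with and without 10 µM CH-223191. After four hours at 37°C, verify attachment and calculate F as firefly/Renilla over the vehicle mean. Retention is [F(t) − 1]/[F(0) − 1], provided dilutions show a proportional response.

Repeat in pure adult human serum, since changing fluid can reorder agonists. Any shelf life is fluid-specific and provisional until repeat runs show that you can resolve a twofold loss.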